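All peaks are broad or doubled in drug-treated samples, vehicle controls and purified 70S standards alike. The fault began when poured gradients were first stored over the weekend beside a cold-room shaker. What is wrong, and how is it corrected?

The gradients are most likely deteriorating during storage, through vibration from the shaker combined with a weekend of diffusion. A disturbed or flattened gradient stabilises bands poorly, so they spread or split. Because the purified 70S standard is affected too, the drug and lysate preparation are unlikely to be responsible.

Correct it and confirm the cause as follows:

1. Pour new gradients from fresh solutions, using your usual recipe, typically 10 to 40% sucrose. Use those made with a gradient maker the same day, after about an hour at 4°C. Let hand-layered steps diffuse overnight, for about 12 to 16 hours.
2. Keep them covered and upright on a surface that shares no bench or shelving with a shaker, centrifuge or compressor.
3. Run the same 70S standard on a fresh gradient and a stored one in the same spin. A single sharp peak in only the fresh tube confirms a storage problem. A third gradient kept for a weekend somewhere still will separate vibration from age.
4. Rerun the treated and vehicle samples from reserved lysate once the standard looks right. The affected traces are unreliable for peak ratios or drug effects.

If the fresh gradient also gives poor peaks, check loading and fractionation next. Layer a small volume gently, about 100 to 200 µl on a 12 ml gradient, make sure the sample is less dense than the top sucrose, and start the spin promptly. Confirm that the buckets swing freely and the acceleration and braking settings are unchanged. Then clean the flow cell, clear any bubbles or leaks, and try collecting more slowly. If the standard instead resolves at the 30S and 50S positions, remake the buffer with about 10 mM magnesium and try a new aliquot.

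To prepare gradients ahead, freeze each sucrose layer in turn in freezer-tolerant tubes, store at −80°C, and thaw upright overnight at 4°C, well away from the shaker.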